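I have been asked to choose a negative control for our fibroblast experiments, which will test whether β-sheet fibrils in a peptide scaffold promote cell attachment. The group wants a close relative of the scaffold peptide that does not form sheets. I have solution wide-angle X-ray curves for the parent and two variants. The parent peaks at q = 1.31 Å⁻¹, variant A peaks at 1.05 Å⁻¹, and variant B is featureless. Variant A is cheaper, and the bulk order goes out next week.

The whole cell experiment depends on the control really lacking β-sheets, so I need to be sure what these curves can tell me.

First I convert them using d = 2π/q. The parent gives 4.8 Å, the distance between strands, and A gives 6.0 Å. It would be easy to call A sheet-free, but β-sheet fibrils can lack the strand reflection when their lattice is arranged differently. That 6.0 Å might even be the gap from one sheet to the next, despite the 8–12 Å I would normally expect. If so, I would be comparing two β-sheet materials, and equal attachment could persuade us wrongly that sheets do not matter.

Second, and most important before ordering, I need amide I infrared spectra of all three in D₂O. I will remove trifluoroacetate and reproduce the concentration, acidity, counterion and age used for scattering. A strong, narrow band near 1620 cm⁻¹ disqualifies a control, even if there is also disorder near 1650 cm⁻¹. Since assemblies can change over days, I will check the chosen variant under our culture conditions too.

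Third, I will look for fibrils with cryo-electron microscopy and small-angle scattering. B qualifies as unassembled only if it has no β-sheet band, no fibrils and negligible scattering.

Fourth, if A has fibrils, I will fit elliptical cylinders to the small-angle data and compare its cross section, π times the two semiaxes, with the parent's. Thicker fibrils, bundles or phase separation would support a packing change.

Should A show both the band and fibrils, I will record it as a differently packed β-sheet material and use another control. Should it lack the band, I will consider other conformations. I will keep a question mark beside stacking, because the idea comes from few peptide families and only aligned-sample diffraction would test it. The order waits for these checks.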